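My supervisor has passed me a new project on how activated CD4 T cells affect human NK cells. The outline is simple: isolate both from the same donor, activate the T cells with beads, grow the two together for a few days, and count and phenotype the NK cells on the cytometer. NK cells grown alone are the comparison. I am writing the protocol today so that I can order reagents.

How will I recognise an NK cell at the end? My habit is to exclude CD3, but T cells can hand CD3 to NK cells they touch, and dim CD4 seems to come along. I could lose a third or so in mixed wells while losing almost none in controls, and the missing cells probably received help.

So CFSE goes on the order. I'll label all the NK cells before plating and include wells of T cells alone. At harvest I'll separate pairs with EDTA and pipetting, then stain for viability, CD56, NKp46, CD16, CD3 and CD4. My sequence will be live singlets, CFSE-positive cells including dimmer daughters, and then NK markers. T markers come last, and I'll only throw out events as bright as the T cells sharing the well. Fluorescence-minus-one boundaries would be too strict.

Every condition gets that gate, and every donor gets a figure for the avoided loss, 1 − (strict count/inclusive count). Little has been published on this, so I'll put some CD3-dim cells under the microscope to make sure they are single.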